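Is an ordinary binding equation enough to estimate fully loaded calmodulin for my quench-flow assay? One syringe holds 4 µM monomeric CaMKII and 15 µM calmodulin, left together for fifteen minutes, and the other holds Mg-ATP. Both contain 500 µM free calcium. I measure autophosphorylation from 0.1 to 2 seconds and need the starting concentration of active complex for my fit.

Yes, it is. Equilibrium estimates can greatly overpredict phosphorylation when calmodulin is still competing for a small calcium supply during a brief reaction. Your readout is brief, but your proteins have already equilibrated with saturating calcium, and mixing leaves that concentration unchanged.

Use the Adair-Klotz equation at 500 µM, which will give almost complete loading. Then solve the usual one-to-one binding quadratic. With excess calmodulin and nanomolar affinity, nearly all the kinase is occupied, so equal-volume mixing gives about 2 µM active complex. Fit subunit pairing and phosphorylation from there.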